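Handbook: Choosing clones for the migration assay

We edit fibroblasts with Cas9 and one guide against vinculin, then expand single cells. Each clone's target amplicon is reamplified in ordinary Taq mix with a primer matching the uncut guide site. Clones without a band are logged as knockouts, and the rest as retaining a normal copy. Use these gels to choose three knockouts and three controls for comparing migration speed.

That primer must reject single-base indels, which Taq can amplify at 1.5 mM MgCl₂, so your controls could be knockouts.

1. Run an annealing gradient on wild type and known one-base mutants, because hotter annealing can suffice at 16–30 cycles.
2. Titrate magnesium alongside, because a narrow window around 0.8–1.0 mM can suppress indels through 40–45 cycles while detecting roughly 1% wild type.
3. Confirm three times that only wild type amplifies, because labs' results are mixed.
4. Rescreen, then sequence your chosen clones, because in-frame indels may preserve function.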